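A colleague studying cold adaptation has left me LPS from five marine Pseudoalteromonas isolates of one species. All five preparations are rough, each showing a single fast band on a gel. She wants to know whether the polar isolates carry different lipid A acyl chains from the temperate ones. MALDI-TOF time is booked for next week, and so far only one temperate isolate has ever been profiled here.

Most people would boil all five for an hour in 1% acetic acid with 1% SDS and trust any sharp spectrum. But unhydrolyzed LPS contributes little signal, so sharp peaks cannot tell me whether I sampled most of the lipid A. Close relatives can differ enough to need something like four times the concentrations and time. That warning rests on little evidence, so my own pilot must decide.

I will try those conditions on small portions, next to LPS that I know cleaves. With no ladder to watch, I will follow the intact band by silver-stained SDS-PAGE, loading equal amounts before and after treatment. It should fade below a tenfold dilution of the starting material, which marks roughly 90% conversion.

A persistent band means trying 2% of both reagents, then 4%, with four hourly time points each. I will stop at the gentlest setting that removes it. Any such change needs corroboration from a second LPS batch, heated at 100°C in 1 M acetic acid for 1.5 to 4 hours.

Lost acyl chains could masquerade as adaptation, so I will also profile my control at both severities and record every isolate's treatment.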